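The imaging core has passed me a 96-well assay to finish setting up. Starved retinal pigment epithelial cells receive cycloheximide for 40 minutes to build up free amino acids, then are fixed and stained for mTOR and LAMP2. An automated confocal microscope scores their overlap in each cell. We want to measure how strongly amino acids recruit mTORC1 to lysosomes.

Using a microscope doesn't change what the drug does. GATOR1 opposes lysosomal recruitment by acting on the Rag GTPases, and its NPRL2 subunit can't be renewed while translation is stopped. At a half-life of around 15 minutes, only about a sixth would survive until fixation. Extra overlap might therefore reflect weakened GATOR1 as well as nutrients. I'm borrowing that rate from tagged, overexpressed NPRL2, so the actual distortion here is unknown.

I'll rewrite the plate map around direct stimulation. Wells will spend 50 minutes without amino acids, then receive mock solution or warm, neutral amino acids with glutamine at their usual medium levels. Glucose and dialyzed serum won't vary. At 10 minutes I'll fix, and lyse companion wells for phospho-T389 and total S6K.

Any cycloheximide arm we retain needs matching drug and vehicle extracts at 0, 5, 10, 15 and 30 minutes. I'll assay amino acids, S6K phosphorylation and NPRL2, verifying the antibody on depleted cells. Unless the nutrient rise and response precede NPRL2 loss, I'll describe that arm only as recruitment following translation arrest.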